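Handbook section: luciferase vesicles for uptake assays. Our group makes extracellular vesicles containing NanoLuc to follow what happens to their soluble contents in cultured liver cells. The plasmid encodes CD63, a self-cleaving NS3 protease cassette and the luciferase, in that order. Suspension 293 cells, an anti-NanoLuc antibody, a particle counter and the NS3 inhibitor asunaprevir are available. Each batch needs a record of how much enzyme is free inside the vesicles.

1. **Grow the transfected production culture without asunaprevir**, in serum-free medium at 37°C. Uninhibited cleavage appears slow enough for some fusion to enter forming vesicles and release its cargo there. Adding drug to protect the fusion and washing it out later leaves nearly all the cargo tethered.
2. **Set up two small controls.** One receives 3 µM asunaprevir to mark intact fusion. The other expresses unanchored NanoLuc to measure passive loading, which should be negligible.
3. **Collect the medium at 48 hours.** Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash to remove debris and soluble protein.
4. **Use the vesicles fresh or freeze them at −80°C.** Do not warm them to finish the reaction. Even 72 hours at 22 or 37°C adds no appreciable cleavage, for reasons that remain unproven.
5. **Blot cells and vesicles for NanoLuc.** Light output cannot distinguish the two forms. Free enzyme runs at its own mass plus remaining tags, and fusion runs roughly 60 kDa higher.
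6. **Record free/(free + fusion) and free signal per particle.** Both are needed because premature cleavage can give a high fraction with poor loading.
7. **Digest aliquots with proteinase K, with and without detergent.** Enclosed enzyme should disappear from the blot only with detergent. Band size alone does not establish location.
8. **If free enzyme is scarce, change production conditions or the linker.** A DnaB mini-intein modified for C-terminal cleavage may load more, although it also stops cleaving after isolation.
9. **Test cytosolic delivery separately.** It may require an endosomal escape enhancer, such as about 50 µM chloroquine, so titrate toxicity first.

This guidance rests on representative blots of Cre in one producer line and sets no numerical pass mark. Before adopting lower drug doses, early withdrawal or dialysis, compare with drug-free production and follow cleavage over time in an aliquot.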